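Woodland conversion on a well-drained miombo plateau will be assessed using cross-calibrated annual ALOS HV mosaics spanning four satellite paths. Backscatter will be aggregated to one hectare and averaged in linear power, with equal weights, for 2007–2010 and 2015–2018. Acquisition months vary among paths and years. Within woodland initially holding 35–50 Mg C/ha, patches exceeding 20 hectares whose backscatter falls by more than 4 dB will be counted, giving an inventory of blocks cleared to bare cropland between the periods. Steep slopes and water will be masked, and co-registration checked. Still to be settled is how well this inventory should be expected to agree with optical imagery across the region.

Agreement depends on the size of the clearing signal relative to everything else that moves L-band backscatter. Woodland holding 35–50 Mg C/ha returns HV power mainly from branches and stems, and removing them to leave bare cropland should typically lower it by around 6 dB or more. The 4 dB threshold requires a loss of about 60 percent of the original power, which complete clearance should usually exceed.

Variable acquisition months are the strongest candidate for regional disagreement, because soil and canopy moisture can shift whole paths together, and spatial averaging cannot remove that. On well-drained ground, however, such shifts in woodland HV are likely to be around 1–2 dB, without the large swings caused by flooding. Averaging four years reduces them further unless seasonal timing differs consistently between periods. This could seriously distort estimates of subtle degradation, but would rarely push intact woodland past 4 dB. Wet, rough fields could shrink a real decline, so some marginal omissions remain a risk.

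Linear averaging gives bright years disproportionate influence, which matters for clearing within either window. A block still wooded for two of the final four years cannot fall by more than about 3 dB. Blocks cleared between the periods, which are the stated target, contribute four wooded and four cleared years and retain their full contrast.

Speckle and residual sensor differences are also too small to govern the result. Hectare aggregation, repeated years and the 20 hectare minimum suppress random excursions, while cross-calibration, masking and registration checks address the main systematic ones. Ordinary miombo ground fires leave most woody structure standing and should seldom imitate conversion.

The inventory can therefore be expected, with fairly high confidence, to agree well with optical imagery across all four paths, with discrepancies concentrated at patch edges and near the thresholds. No additional seasonal correction is warranted. The optical comparison should use the same size limit and clearing interval, since smallholder plots and later clearances fall outside this inventory.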